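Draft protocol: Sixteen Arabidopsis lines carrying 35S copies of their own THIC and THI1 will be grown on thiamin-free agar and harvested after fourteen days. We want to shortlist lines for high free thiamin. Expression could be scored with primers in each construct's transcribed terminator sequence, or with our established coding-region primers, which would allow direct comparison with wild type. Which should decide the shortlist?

Comments: Uptake of vitamin from the medium might worry a reader, but this agar contains none.

The second option measures something new together with something already there, and a large or shifting background can obscure the addition. Parasites making fatty acids from labelled acetate can appear to make none, probably because a large unlabelled pool dilutes the product.

Here the background is native RNA, which apparently also declines, even for THI1, a gene with no riboswitch. Both totals can consequently sit near wild type in a line with more than tenfold extra free thiamin, and you would reject it. Use the first option.

1. Confirm that both terminator assays distinguish their own transgene and give no signal in wild type.
2. Calibrate them against a weak but confirmed overexpressor.
3. Retain expressing lines even if their totals are normal.
4. Since expression doesn't guarantee accumulation, make the final selection by measuring free thiamin, thiamin monophosphate and thiamin pyrophosphate individually in seedlings from the same plates.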